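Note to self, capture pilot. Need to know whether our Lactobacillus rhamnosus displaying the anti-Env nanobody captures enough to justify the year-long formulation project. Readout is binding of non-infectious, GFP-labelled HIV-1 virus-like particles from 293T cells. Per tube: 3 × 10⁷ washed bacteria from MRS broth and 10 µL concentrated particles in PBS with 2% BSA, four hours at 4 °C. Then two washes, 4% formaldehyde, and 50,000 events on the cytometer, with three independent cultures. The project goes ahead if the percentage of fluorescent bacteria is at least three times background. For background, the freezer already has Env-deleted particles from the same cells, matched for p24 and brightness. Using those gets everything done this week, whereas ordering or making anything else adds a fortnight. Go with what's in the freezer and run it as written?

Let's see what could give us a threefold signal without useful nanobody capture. Native bacterial binding to Env could do it. But our decision rests on a ratio, so we should also ask what could hide useful capture. The background we want is how much Env-bearing particles would stick without the nanobody, and we are substituting a different particle. If that substitute stuck three times as much, a true sixfold effect would read as twofold and we would cancel a good project. Three cultures would only repeat the error.

That example shows how sensitive the rule is, without showing that the substitute is stickier. The missing fact comes from limited experimental evidence on these bacteria, where Env-deleted particles can indeed bind severalfold more than the proper background. Host glycoproteins attaching to bacterial lectins are the suspected cause, and 50 mM methyl-α-D-mannopyranoside removes much of that binding with little effect on specific capture.

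We should not run it as written, since a fortnight is only about 4% of the year at stake. We should get the sugar and an empty-vector strain, include 50 mM sugar in every binding tube, and go ahead if Env-bearing particles label our strain at least three times as often as the empty-vector strain. Running the freezer particles on both strains, with an extra pair of tubes lacking sugar, will reveal how far they would have misled us.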